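Anyone screening a binding protein would assume that a compound which fails to raise its melting temperature is not its ligand, and move on. However, the protein can fail with the right compound, probably because it emerged from purification already occupied. The useful move is to strip it and retest.

Someone building a cell-free translation system might equally assume that leaving out a kinase removes its activity. Other ingredients bring it along as a contaminant, and background stays high until they are cleaned or omitted. In each case, a prior supply conceals what a new one would do.

**Exercise**

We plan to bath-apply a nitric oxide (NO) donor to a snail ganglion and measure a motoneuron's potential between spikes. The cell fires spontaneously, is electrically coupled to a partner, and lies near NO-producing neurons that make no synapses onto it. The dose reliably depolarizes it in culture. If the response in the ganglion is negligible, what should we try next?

**Solution**

Moving into tissue restores a possible source of the very thing being applied. Whenever the starting state includes the treatment, the before-and-after difference comes out too small. NO diffuses without needing synapses, so the neighbors correspond to the contaminated ingredients, and the motoneuron to the occupied protein. We risk inventing an opposing circuit to explain a cell that is already responding.

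The first thing to test is whether the ganglion has saturated its own response. Its supply is renewed, so the equivalent of stripping is to halt synthesis. Incubate fresh ganglia for one to two hours with 1 mM L-NAME plus 100 µM 7-nitroindazole, keep parallel ganglia in vehicle, and repeat the unchanged dose. Recovery toward the culture value supports saturation, and the baseline should also be more negative. Do not substitute cadmium, which abolishes the sustained response even in isolated cells.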